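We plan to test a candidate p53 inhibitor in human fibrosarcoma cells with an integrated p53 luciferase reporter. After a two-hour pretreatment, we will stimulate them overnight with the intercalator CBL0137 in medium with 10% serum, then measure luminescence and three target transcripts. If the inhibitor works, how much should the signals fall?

All four readouts hang on a single assumption, that your stimulus reaches them only through the protein you want to block. Measurements with a shared premise go wrong as a group, and their number gives false comfort. Yeast researchers meet this when clearing, staining and colony counts all declare a strain unresponsive to a toxin. Each assumes that responding means dying or stalling, so cells that merely change shape escape notice.

Here CBL0137 destabilizes nucleosomes, which probably opens the reporter and native promoters alike. Even with perfect inhibition, fold induction might barely fall, though raw luminescence may drop, and you could discard a good compound.

Such intercalators, including doxorubicin, can activate an integrated reporter without p53, and at least one induces endogenous targets without it. Concordant luciferase and qPCR thus don't show that there is p53 activity to inhibit. The effect hasn't appeared consistently across laboratories, so check your cells first. Stimulate wild-type and matched p53-knockout cells with CBL0137 and, separately, with etoposide, which damages DNA without displacing histones. Normalize to cell number and record absolute increases as well as fold changes, since losing p53 can greatly lower the baseline. Etoposide should activate only the wild-type reporter. If so, use it as your stimulus, and take the knockout as the benchmark for complete inhibition.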